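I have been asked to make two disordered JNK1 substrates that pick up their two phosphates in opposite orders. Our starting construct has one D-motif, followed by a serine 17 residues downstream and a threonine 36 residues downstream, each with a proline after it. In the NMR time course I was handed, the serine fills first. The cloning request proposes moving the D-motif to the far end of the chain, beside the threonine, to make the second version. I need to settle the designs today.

The request assumes that the nearest site wins, but our near site is also our serine. From about 13 to 43 residues downstream, JNK1 order depends mainly on acceptor and flanks, and little on distance. Worse, the proposed move would put both sites upstream of the D-motif, where they react very slowly and may never finish.

So I will leave the motif and both positions alone. I will give the sites matching flanks, keeping the prolines, because a favourable flank can let threonine outrun serine. One construct gets serine at 17 and threonine at 36. The other has only those two acceptors exchanged. I expect serine to lead in each.

Next I will assign the peaks with single alanine mutants and follow both constructs by time-resolved NMR. I will fit each site to p(t) = 1 − exp(−kt) and confirm that both approach completion, allowing about 3/k_slow for the late site to reach 95%.

I need r = k_fast/k_slow for each construct, since the serine advantage is not fixed. When the early site reaches 90%, the late one stands at 1 − 0.1^(1/r). That means 68% for r = 2, which is poor separation, and 21% for r = 10.

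If the order fails to reverse, I will suspect leftover flank bias and either equalise more of the surrounding sequence or exchange the acceptors together with their flanks.

I will also look for lags, and for changed rates in the alanine mutants. If neither appears, I can treat the sites as independent, with a fraction r/(1 + r) of molecules modified at the fast site first.

The evidence comes mostly from c-JUN with few replicates, and other labs' results are mixed. Clean reversal with matched flanks is still an inference, so I will test this pair before ordering more. I would not extend the reasoning to other spacings or kinases without checking.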